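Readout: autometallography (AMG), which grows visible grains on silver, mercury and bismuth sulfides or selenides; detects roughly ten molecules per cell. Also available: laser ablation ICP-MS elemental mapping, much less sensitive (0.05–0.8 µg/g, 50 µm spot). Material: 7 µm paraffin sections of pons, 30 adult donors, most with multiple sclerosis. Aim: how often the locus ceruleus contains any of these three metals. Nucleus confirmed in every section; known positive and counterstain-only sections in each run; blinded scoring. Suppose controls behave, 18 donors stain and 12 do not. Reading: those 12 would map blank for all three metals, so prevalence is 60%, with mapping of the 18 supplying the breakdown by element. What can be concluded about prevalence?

If 60% is the true prevalence, I expect 18 donors to stain and the other 12 to contain none of these metals. The staining is given, but the blank maps are only a prediction. I need to know whether a donor with metal could land among the 12.

Missing the nucleus is excluded because it was confirmed in every section. The known positives exclude failed runs. Counterstain-only sections address mistaking neuromelanin for grains, and blinding covers scorer expectation.

That leaves the inference that anything missed by a method detecting ten molecules must also be missed by a much less sensitive one. This holds only if both detect the same thing, and they don't. AMG needs sulfide or selenide clusters to catalyse grain growth. Laser ablation ICP-MS atomises the tissue and measures the element whatever its chemical form. Methylmercury, or silver bound to protein or chloride, need not seed any grains, yet could register on a map.

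Could there be enough to register? A 50 µm spot through 7 µm of tissue holds roughly 14 ng, so 0.1 µg/g is about 1.4 fg, or several million atoms. AMG would catch that if even a tiny fraction formed accessible catalytic clusters. Slow conversion in tissue makes this plausible, but nothing here establishes it for all three metals in every donor. The positive control shows only that reactive deposits develop. Mapping just the 18 could never expose the problem, because any missed donors are in the other group.

The difference could matter, since just three map-positive donors among the 12 would move the figure to 70%. Conversely, some stained donors may map blank because their deposits fall below the mapping limit, leaving the elemental breakdown incomplete. And with most donors having multiple sclerosis, the figure describes this series rather than adults generally.

I can conclude that 18 of 30 have AMG-detectable deposits in the sampled locus ceruleus, which makes 60% a lower bound on the presence of these metals in these donors. I would map adjacent sections from all 30 and report the proportion positive by either method, describing double negatives as having no metal detected.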